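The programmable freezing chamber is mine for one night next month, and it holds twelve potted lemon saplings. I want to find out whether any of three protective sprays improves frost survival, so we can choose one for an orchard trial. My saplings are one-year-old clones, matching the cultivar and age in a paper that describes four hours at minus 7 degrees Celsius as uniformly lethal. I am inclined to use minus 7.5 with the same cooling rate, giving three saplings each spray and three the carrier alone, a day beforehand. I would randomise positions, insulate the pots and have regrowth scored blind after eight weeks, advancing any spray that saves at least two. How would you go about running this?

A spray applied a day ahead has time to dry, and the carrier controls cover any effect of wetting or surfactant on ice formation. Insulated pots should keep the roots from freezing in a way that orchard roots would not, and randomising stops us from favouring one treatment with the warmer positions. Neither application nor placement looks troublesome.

The advancement rule is more doubtful, because it credits every survivor to the spray. How many saplings lie behind the words "uniformly lethal"? Even if half normally survive, a single plant dies half the time, and three all die one time in eight. Hardiness also depends on recent weather, which could easily outweigh our extra half degree.

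We should therefore plan for some untreated plants living. At 50% survival, a useless spray passes the two-of-three rule half the time, and three controls could scarcely expose it. With only twelve places, the way to strengthen the comparison is to test fewer sprays.

I would choose the best candidate beforehand and randomise six saplings to it and six to carrier, keeping the other conditions. Have the blind scorer record cambium browning as well as regrowth, since survivors may differ in injury. Advance the spray only on a clear difference, such as four survivors against none. I trust this to limit false leads, but it will detect only strong protection, and the other sprays must wait.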